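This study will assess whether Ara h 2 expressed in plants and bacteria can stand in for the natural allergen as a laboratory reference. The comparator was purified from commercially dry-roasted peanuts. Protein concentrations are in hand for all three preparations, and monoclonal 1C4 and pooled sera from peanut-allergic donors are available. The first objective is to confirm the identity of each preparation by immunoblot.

Identity will be scored on reduced samples. Without reduction, 1C4 can give a complete false negative for the roasted-peanut protein while detecting both recombinants. Recombinant signals will therefore not count as validation for the comparator, and neither disulfide content nor ELISA reactivity will be grounds for leaving out DTT.

Each preparation will be mixed 3:1 with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and trace bromophenol blue, then held at 95 °C for 10 minutes. Lanes will receive 2 µg. Because the evidence for this requirement is qualitative and its cause unknown, DTT-free aliquots will be run in distant lanes as a check.

One gel will be Coomassie-stained. Replicate blots will receive either 1C4 at 1:1,000 or pooled sera at 1:10, followed by anti-mouse or anti-IgE conjugate, respectively.

Reduced 1C4 bands near 16–18 kDa, or slightly higher for tagged proteins, will support identity regardless of blank unreduced lanes. Material detected only by stain and IgE will be flagged as a possible epitope recognition failure. Monoclonal intensities will not be converted into relative amounts.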